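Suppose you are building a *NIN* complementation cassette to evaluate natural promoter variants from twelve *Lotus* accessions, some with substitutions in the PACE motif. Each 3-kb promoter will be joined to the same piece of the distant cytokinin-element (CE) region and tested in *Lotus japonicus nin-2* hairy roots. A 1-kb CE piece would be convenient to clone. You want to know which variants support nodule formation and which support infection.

**1. What could a hasty screen get wrong?**

It could label a variant with damaged PACE as unable to support nodule formation. The 1-kb piece rescues when PACE is intact, yet mutating PACE then seems to prevent nodules, judging from images without total counts. With 5 kb of CE, nodules still form.

**2. What should the cassette contain?**

Give every variant the 5-kb region: the 472-bp core, 2,399 bp upstream and 2,231 bp downstream. Include intact and PACE-mutated reference promoters in the batch. Don't compromise on an intermediate length, since its behavior isn't established.

**3. How should the variants be scored and judged?**

Count total and infected nodules separately 21 days after inoculation with fluorescent *Mesorhizobium loti*, and check by sectioning that only fluorescent nodules contain bacteria. Score root hair infection threads too, because mutating PACE removes all or nearly all of them at either length. If a variant makes nodules but few or no threads in the 5-kb cassette, classify it as impaired in infection and able to support nodule formation.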